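A microscopist mapping heights with a hovering pipette would naturally assume that averaging scans at opposite voltages cancels the influence of surface charge. I read that it doesn't. The pipette's gap narrows over strong charge of either sign, so highly charged surfaces still look too low.

Calcium imaging has a comparable difficulty. In mouse hippocampal slices, cells that have turned on Fos give smaller flashes per spike, and nobody knows why. Identical processing therefore probably undercounts their firing in living animals. Both procedures look even-handed, yet leave in place a group difference that feeds the measurement.

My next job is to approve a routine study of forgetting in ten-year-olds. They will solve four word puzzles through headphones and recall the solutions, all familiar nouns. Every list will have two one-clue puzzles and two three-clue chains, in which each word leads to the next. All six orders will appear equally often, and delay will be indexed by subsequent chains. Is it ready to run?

Balancing the orders is my version of averaging voltages or sharing settings. It leaves each solution's origin, like charge or Fos status, tied to the comparison. A first solution followed by two chains always comes from a single clue, while one followed by a single chain always ends a chain itself. If chain solutions are more fragile, I will underestimate forgetting.

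With arithmetic, children do recall multi-step answers worse at balanced positions, even though those steps precede the retention interval. Competition from intermediate results is a possible reason, and my chains have intermediate words, but I can only suspect that the cost extends to them.

I will hold the plan until it can estimate that cost separately. We should use all sixteen sequences of puzzle lengths and score against each child's own solutions. A cost should appear as poorer recall of chain solutions when position and subsequent chains are matched. I will estimate forgetting only between solutions sharing both position and puzzle length.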